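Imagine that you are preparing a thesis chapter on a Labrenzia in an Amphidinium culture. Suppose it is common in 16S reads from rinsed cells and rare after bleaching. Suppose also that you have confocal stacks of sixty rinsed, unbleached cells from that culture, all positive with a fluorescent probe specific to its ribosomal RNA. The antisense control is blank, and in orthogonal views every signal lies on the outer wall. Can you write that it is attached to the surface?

Go ahead and call it surface-attached in the cells you examined. Let's look at which piece of evidence lets you say so.

When would I stop you? I would object if all you had was the fall in reads. Remember that Cladocopium has a chlamydial symbiont that becomes scarce in bleached samples and nonetheless lives inside the cells, as well as on their walls. With sequencing alone, you would have to say "closely associated" and leave the location open.

But you have those sixty stacks. That is fluorescence in situ hybridization, the very check I would have sent you off to do. Your probe tells you which bacterium you are seeing. Your antisense control speaks against nonspecific binding. Your cells never met bleach, and the orthogonal views let you distinguish a spot on the wall from one beneath it. You have looked at plenty of positive cells, and every signal is outside. The loss after bleaching is just what we expect of a bacterium in that position.

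So cite the images as your evidence, give both read shares alongside them, and write, "Labrenzia was surface-attached in the cells examined."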